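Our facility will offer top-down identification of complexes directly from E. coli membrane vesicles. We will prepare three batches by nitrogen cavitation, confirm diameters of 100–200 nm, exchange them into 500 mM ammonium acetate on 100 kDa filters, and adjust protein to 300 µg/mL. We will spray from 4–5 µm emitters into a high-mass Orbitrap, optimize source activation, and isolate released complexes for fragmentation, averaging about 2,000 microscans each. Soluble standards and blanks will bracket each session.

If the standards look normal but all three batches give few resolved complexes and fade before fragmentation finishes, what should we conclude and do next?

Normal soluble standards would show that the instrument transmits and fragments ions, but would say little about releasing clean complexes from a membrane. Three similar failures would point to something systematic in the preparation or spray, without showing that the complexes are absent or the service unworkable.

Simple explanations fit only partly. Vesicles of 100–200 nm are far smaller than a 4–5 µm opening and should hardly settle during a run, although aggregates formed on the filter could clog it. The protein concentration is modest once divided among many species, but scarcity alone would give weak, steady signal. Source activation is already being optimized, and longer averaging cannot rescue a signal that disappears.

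Since aggregation remains possible, I would ask whether the exchange leaves the membranes without something they need. The final solution is just volatile salt, which suits soluble standards but may do little to keep crowded vesicles dispersed or help release their proteins. Logic goes only that far. Limited experimental evidence, rather than deduction, suggests that including ordinary glycerol tends to give more resolved complexes and a lasting spray, even though native workflows usually remove it. It is thought to stabilize the membranes while acting as a gentle supercharger.

The next step is to make part of each existing batch 5% (v/v) in glycerol, keeping ammonium acetate at 500 mM and protein at 300 µg/mL. Run it beside a glycerol-free portion with the same emitter size and source settings. That concentration is a working value with little optimization behind it. If more complexes resolve and the signal survives 2,000 microscans, make it the service buffer. Until that comparison is done, do not judge the vesicles unsuitable.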